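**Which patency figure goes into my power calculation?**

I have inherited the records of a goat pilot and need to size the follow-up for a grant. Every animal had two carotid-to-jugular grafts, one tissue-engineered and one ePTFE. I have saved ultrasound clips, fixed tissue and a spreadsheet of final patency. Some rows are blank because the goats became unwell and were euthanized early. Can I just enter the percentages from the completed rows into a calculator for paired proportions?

Goats that drop out of this model are often not missing at random. Either graft type can narrow the jugular near its anastomosis, and when both sides narrow, impaired drainage can cause brain edema in around four weeks. Your blank rows may hold the worst outcomes, and repeating the design could endanger more animals.

This rests on limited evidence, with mixed results elsewhere, so begin by checking your own material.

1. Review the early losses for bilateral narrowing and neurological signs, and examine any retained brains. Section the venous anastomoses and outflow veins, since neointimal hyperplasia can be mistaken for thrombosis.
2. Recompute each material's patency as grafts confirmed open at the endpoint divided by all grafts implanted. This treats early losses as failures. Compare it with your survivor figure, and try a range of plausible values when sizing.
3. Most importantly, redesign around one graft per goat. Leave the other jugular untouched or sham-operated, randomize material and side, and use a calculation for two independent proportions. This should preserve drainage, but it is an untested precaution and will not stop stenosis on the grafted side.
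4. If two grafts are indispensable, inflate the required n pairs to n/(1 − p) animals. Start with p near one third and update it from your records. Twenty pairs would then need thirty goats. Set neurological humane endpoints, and watch a small first group past four weeks before committing the rest.
5. Write weekly scans of the grafts and both outflow veins into the grant. Narrowing on both sides is a brain risk before it is a patency result, so it requires prompt veterinary assessment and more frequent checks even when the goat looks well. Head swelling, dullness, head pressing, ataxia, blindness and seizures are emergencies, even with both grafts flowing.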